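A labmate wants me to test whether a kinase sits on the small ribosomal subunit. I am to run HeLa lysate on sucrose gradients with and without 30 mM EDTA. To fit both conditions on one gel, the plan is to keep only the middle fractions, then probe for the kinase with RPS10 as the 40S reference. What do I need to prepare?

I need RNA preps and a second gel. After this treatment RPS10 is undetectable in the 40S peak and runs near the top, in the tubes I was going to discard. My reference would seem to vanish. I will keep every fraction, find the subunits in each gradient by 18S and 28S rRNA, and blot the full series with input. Should the kinase also move up, I cannot rule out binding, given that RPS10 does so. I will judge the kinase against 18S rRNA and trust only markers that follow it.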